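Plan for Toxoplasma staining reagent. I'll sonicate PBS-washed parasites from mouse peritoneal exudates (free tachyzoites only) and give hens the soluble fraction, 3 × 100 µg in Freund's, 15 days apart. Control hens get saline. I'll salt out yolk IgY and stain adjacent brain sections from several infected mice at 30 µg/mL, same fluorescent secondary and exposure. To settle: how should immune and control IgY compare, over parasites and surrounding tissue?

The antigen comes from mice and the sections are mouse, so any host protein carried over could raise antibodies that the saline controls lack. To mislead, these would have to be plentiful and bind structures resembling parasites. Using only free tachyzoites excludes most host cells, and washing removes most exudate protein, leaving each 100 µg dose overwhelmingly parasite material. Hens may still respond to traces of albumin or immunoglobulin, but that would add faint vascular or diffuse staining, which would not resemble sharply bounded cysts packed with organisms. It should not change the comparison.

Immune IgY should stain parasites clearly above the surrounding brain. Cysts should label as well as any tachyzoite clusters, because bradyzoites share many proteins with the immunizing stage. Control IgY at the same 30 µg/mL and exposure should leave those same foci near background on the adjacent section. Surrounding tissue should be dim with both, perhaps slightly brighter with immune IgY near lesions. Bright, parasite-shaped signal seen only with immune IgY can be read as Toxoplasma staining.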